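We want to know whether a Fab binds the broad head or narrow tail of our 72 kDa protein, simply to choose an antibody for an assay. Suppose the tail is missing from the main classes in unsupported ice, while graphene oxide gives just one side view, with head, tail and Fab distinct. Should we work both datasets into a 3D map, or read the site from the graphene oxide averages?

Leaving out a dataset because its typical member looks defective can waste good material, since the majority masks the exceptions. Your unsupported images may well contain whole molecules in other orientations. For an isotropic map, you would look for them by stripping out the large partial classes and dividing the rest more finely in 2D.

But losing those views matters only if your answer needs them. You are asking which end carries the Fab, and your side view would display both ends and the Fab together. Further angles could describe the contact better, but could not move it to the opposite end.

Take the second route. Run ordinary 2D classification on the graphene oxide particles, see where the Fab attaches, and choose your antibody accordingly.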